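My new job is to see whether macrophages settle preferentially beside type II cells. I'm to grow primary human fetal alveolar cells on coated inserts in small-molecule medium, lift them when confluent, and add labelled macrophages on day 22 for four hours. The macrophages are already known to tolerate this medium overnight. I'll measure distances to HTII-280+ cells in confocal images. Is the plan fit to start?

Medium compatibility would be everyone's first concern, but overnight tolerance covers a four-hour visit.

What gives me pause is using a full surface as evidence that all the cell types are in place. If one of them expands later, and prefers the conditions I'm about to withdraw, I'll be maturing an incomplete tissue.

The early cover in these cultures is type I-like. Type II cells build up on it over the following week or two, perhaps drawing support from it. Lifting around day 3 would give my macrophages fewer targets, and with few encounters to score I could overlook a real preference.

So I should hold off, because submersion gives more type II cells than air from confluence does. I'll leave medium above and below until day 14, feeding every two to three days, and then drain the top. By day 22 they'll have had eight days of air, within the 7–14 needed to mature junctions and surfactant production. The evidence for those timings is narrow, so I'll check beforehand that HTII-280+ counts in this lot level off near day 14.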